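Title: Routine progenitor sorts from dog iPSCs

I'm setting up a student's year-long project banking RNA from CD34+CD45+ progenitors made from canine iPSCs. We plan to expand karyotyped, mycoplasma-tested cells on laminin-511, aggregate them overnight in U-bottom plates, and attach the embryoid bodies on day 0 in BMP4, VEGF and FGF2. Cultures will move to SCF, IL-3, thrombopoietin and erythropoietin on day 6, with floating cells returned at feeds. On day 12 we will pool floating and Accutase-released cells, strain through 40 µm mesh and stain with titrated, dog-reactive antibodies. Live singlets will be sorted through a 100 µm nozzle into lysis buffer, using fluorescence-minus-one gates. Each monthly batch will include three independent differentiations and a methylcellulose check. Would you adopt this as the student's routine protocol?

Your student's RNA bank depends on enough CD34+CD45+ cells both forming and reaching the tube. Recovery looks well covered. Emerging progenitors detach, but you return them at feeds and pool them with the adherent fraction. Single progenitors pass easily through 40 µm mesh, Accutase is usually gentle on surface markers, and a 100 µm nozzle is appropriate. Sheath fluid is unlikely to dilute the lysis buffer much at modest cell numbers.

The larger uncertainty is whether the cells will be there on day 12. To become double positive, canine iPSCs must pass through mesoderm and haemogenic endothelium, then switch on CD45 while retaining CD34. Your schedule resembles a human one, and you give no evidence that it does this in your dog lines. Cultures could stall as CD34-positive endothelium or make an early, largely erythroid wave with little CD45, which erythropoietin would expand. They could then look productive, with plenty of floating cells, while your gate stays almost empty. What, then, is the choice of day 12 resting on? It assumes that progenitors need several days in haematopoietic cytokines before they appear. That feels safe because it suits human cells, the cytokines arrive only on day 6, and floating cells keep increasing afterwards. Yet none of this shows when dog cells carry both markers.

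Reasoning cannot supply that date, which had to be measured experimentally. Under this kind of protocol, canine cells do get beyond the endothelial stage, but CD34+CD45+ cells emerge around days 6–7, just as the medium changes, and can be gone by day 9. The round cells that accumulate later are increasingly erythroid. Day 12 is therefore likely to be about five days too late, however productive the wells look.

I would adopt the protocol with a day 7 harvest. Because that timing rests on limited evidence, have the student first stain wells daily from day 5 through day 9, and adjust the harvest to your line's peak in double-positive cells per well. If you need more RNA, add wells rather than days.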